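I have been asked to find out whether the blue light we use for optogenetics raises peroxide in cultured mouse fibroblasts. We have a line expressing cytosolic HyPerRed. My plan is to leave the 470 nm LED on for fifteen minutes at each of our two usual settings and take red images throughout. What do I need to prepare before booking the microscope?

Above all, I need separate fibroblasts expressing C199S, the peroxide-insensitive version of the probe, to take through the entire blue exposure and red imaging at both settings.

My reason comes from budding yeast. There, HyPerRed under continuous blue light holds level for a couple of minutes and then dims while peroxide is rising, probably because bleaching outweighs the brightening. Comparing with starting brightness alone gives the wrong direction. That behavior isn't established for fibroblasts, so I will compare my C199S cells with their own starting values. If their drift stays far below my expected signal throughout, simple baseline normalization will do for those conditions.

Otherwise, I will divide every cell's fluorescence by its value before illumination, for both probes. Then I will divide each normalized sensor value by the mean normalized C199S value for the same time and LED setting. Provided both probes dim by the same proportion, a result above 1 indicates a relative increase in peroxide.

I will get the C199S cells ready first and book enough time to image both lines identically.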